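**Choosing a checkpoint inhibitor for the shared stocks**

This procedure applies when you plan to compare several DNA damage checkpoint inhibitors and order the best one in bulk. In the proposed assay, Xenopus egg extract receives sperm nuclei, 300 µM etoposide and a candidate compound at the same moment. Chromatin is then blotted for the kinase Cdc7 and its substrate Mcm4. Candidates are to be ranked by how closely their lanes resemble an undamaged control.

1. Do not rank on Cdc7 recovery. In egg extract, this etoposide schedule stunts nuclei and depresses chromatin Cdc7, which stays down despite checkpoint inhibition. A good inhibitor would look ineffective.
2. Test your batch, because this behavior is not uniform across labs. With sperm at 10 ng DNA/µl and 23 °C, add etoposide or vehicle at 0 or 30 minutes, with and without 5 mM caffeine as the reference inhibitor.
3. Blot for Cdc7, Mcm4 and a checkpoint marker at several matched times from sperm addition, and size nuclei at 90 minutes. Read each separately, since caffeine rescues the Mcm4 phosphorylation shift without rescuing Cdc7.
4. Set the timing. If small nuclei or caffeine-resistant Cdc7 loss follow only early addition, dose at 30 minutes once the marker confirms activation, which cannot be assumed. If neither timing causes them, retain time zero.
5. If both timings cause defects, or late dosing gives no signal, evaluate aphidicolin or EcoRV likewise, since ranking requires a clean checkpoint response.
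6. Under the accepted conditions, order the candidate that best suppresses the checkpoint marker.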